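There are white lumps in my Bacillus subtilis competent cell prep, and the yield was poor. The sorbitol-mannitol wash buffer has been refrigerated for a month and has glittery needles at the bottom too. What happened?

The needles are almost certainly mannitol. At the usual 0.5 M it is close to its solubility limit in the cold, so it crystallises during long refrigeration, while sorbitol stays dissolved. The white lumps are probably crystals that were carried over or grew on ice, then spun down with your cells. That would leave the buffer less osmotically protective and the pellet hard to resuspend and pulse evenly, which could explain the poor yield.

To check, warm a lump in a little buffer at 37 to 40 °C. Mannitol feels gritty and dissolves. Soft or stringy lumps that remain suggest clumped cells and DNA from lysis, which is the other real possibility with B. subtilis.

I would discard this prep and repeat it as follows.

1. Make fresh buffer with 0.5 M sorbitol, 0.5 M mannitol and 10% glycerol, which is 9.1 g of each solid and 10 mL of glycerol per 100 mL. Warm to dissolve, then filter sterilise. The old bottle is also usable if it clears completely on warming and you refilter it, but don't just decant it, as the liquid is depleted.
2. Store the buffer at room temperature and chill only what you need on the day. Hold it up to the light before use, since a few crystals will seed more.
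3. Grow the cells in LB with 0.5 M sorbitol to an OD600 of about 0.85 to 0.95 and harvest promptly, because dense B. subtilis cultures can lyse when left without aeration. If you use glycine and the lumps were stringy, halve it.
4. Wash four times in cold buffer, resuspending gently, and finish in about one fortieth of the culture volume.
5. Test a fresh 60 µL aliquot with a known plasmid at about 2.1 kV in a 1 mm cuvette. Recover for three hours at 37 °C in LB with 0.5 M sorbitol and 0.38 M mannitol.

If the yield is still low with a smooth prep, plate without antibiotic before and after the pulse. Very few survivors call for a lower voltage, whereas good survival points towards the DNA or selection.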